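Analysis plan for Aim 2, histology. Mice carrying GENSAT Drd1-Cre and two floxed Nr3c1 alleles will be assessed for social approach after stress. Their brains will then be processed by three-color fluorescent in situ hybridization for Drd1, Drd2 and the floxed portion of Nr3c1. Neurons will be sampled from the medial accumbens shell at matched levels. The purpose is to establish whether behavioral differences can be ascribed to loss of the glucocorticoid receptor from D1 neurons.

The primary specificity endpoint will be D2 retention relative to Cre-negative littermates, because this driver can eliminate target mRNA from a majority of shell D2 neurons. That risk rests on limited evidence and will be tested directly. Germline-null tissue, where obtainable, will define background, which can approach a fifth of cells. All genotypes will be processed together and scored blind. For each population, retention will equal (conditional − null) / (Cre-negative − null), using positive fractions. Without matched nulls, estimates will be labeled uncorrected. Substantial D2 loss will preclude attributing behavior to D1 neurons alone.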